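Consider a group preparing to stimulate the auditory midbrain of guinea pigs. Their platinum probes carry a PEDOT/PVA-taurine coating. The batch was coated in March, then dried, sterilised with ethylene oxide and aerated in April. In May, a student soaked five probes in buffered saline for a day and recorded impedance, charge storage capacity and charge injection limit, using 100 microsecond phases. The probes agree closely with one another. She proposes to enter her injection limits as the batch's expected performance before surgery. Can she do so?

First check what state the coating was in when it was pulsed. Her measurements were made in May, on rehydrated probes that had been sterilised in April, so she can use them as they stand.

When would we object? We would object if the figures came from freshly coated probes that were processed afterwards. Drying and ethylene oxide tend to reduce this material's injection limit, even while its storage capacity looks intact, so a March figure could promise too much. Here, whatever the processing cost is already included in her readings. Discounting them would count the loss twice.

She therefore carries on in the ordinary way. For each site, she takes the current at which cathodic polarisation, with the access voltage removed, reached −0.6 V against Ag/AgCl. She multiplies by 100 microseconds and divides by the geometric area. She averages within each probe and reports the mean and spread across the five. As with any saline baseline, the group will check polarisation again in tissue, at the pulse width they intend to use.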